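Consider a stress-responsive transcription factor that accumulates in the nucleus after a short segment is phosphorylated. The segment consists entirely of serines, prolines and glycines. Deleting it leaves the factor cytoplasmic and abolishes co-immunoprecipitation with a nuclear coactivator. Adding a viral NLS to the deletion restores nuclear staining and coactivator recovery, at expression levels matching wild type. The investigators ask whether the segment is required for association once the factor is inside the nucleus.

Accept the rescue, and report that the segment is dispensable for association in this assay once nuclear entry is supplied. Such rescues become ambiguous when the deleted motif is itself basic and NLS-like, because the added signal might take its place in binding. That is when you would mutate the native core's third position and test a mutant that stays nuclear. Here the missing segment has no basic residues, so the viral signal puts back nothing resembling it. The ordinary localization control answers their question, and they can move on.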